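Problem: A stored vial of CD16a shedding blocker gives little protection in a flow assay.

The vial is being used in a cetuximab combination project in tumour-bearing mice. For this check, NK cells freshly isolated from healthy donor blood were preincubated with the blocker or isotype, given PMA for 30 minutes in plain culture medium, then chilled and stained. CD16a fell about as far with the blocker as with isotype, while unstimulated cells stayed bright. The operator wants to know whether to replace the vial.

Interpretation: Low CD16a is weak evidence against a blocker when the cells come from a treated tumour. There, days of altered synthesis and internalisation may lower the receptor even though cleavage is prevented, and blood NK cells are the better test. These cells, however, came from healthy blood and received only a brief PMA pulse. They met no tumour environment or opsonised targets, and the rapid loss under these conditions is mainly cleavage by ADAM17. Read the result in the usual way, as a lack of protection, and look for an ordinary cause.

Action:

1. Check the vial's concentration, storage record and dilution, and confirm that it was added before PMA.
2. Confirm that the staining clone does not compete with the blocker. Unstimulated cells should stain similarly with and without it.
3. Repeat with one cell preparation divided among isotype, the suspect vial and a known active lot. Run each with PMA and with vehicle, in replicate wells.
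4. Stop all wells together on ice, save the supernatants and stain promptly.
5. Gate live CD3⁻CD56⁺ singlets without using CD16, and set positivity with a fluorescence-minus-one control.
6. For each antibody, calculate retention as 100 × CD16a signal with PMA / CD16a signal with vehicle, using background-subtracted median fluorescence.
7. Measure soluble CD16a in the supernatants, using an assay with which the blocker does not interfere. An active lot should reduce release as well as preserve staining.

Decision: If the reference lot protects and the suspect vial does not, replace the vial. If neither protects, review the blocker concentration and assay setup before blaming either lot. If both protect, the first run probably involved a handling error. No animal sampling is needed to settle this.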